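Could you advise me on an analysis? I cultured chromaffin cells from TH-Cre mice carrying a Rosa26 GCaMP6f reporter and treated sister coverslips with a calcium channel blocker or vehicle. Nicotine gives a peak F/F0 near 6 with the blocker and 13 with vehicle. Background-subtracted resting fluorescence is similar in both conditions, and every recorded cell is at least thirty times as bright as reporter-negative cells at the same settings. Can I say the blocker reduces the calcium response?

Yes, provided the difference holds across animals. The usual F/F0 comparison suits these recordings.

Ratios can mislead when a cell expresses so little GCaMP that autofluorescence makes up much of its baseline. Your cells are at least thirty times as bright as reporter-negative ones, so autofluorescence contributes about 3% of F0 at most. That share is also similar in the two conditions, and it cannot turn 13 into 6.

Go ahead as follows.

1. Calculate each cell's peak F/F0 after background subtraction, using the same prestimulus window throughout.
2. Average the cells within each condition for each mouse, since cells from one animal are not independent replicates.
3. Compare blocker and vehicle as paired values by mouse, and give the effect with its confidence interval.
4. Show representative traces, along with time to peak and half-width.

If the paired comparison supports it, report that the blocker reduces the nicotine-evoked calcium signal. Express the reduction as a change in fluorescence, because GCaMP does not respond linearly to calcium concentration.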